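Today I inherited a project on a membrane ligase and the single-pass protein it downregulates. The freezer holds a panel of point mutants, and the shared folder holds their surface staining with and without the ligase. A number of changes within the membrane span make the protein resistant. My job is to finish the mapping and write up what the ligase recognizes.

Resistance can come from what a mutation puts in as well as from what it takes out. A helix with no required side chains can therefore yield plenty of resistant mutants. Conservative changes, clean repeats and sensitivity to a different ligase won't tell me which case I have. I need to remove the native sequence all at once.

First, I'll substitute a length-matched polyvaline helix for the full hydrophobic span. The anchoring residues at its edges, often tryptophans, will stay, as will the juxtamembrane regions and cytoplasmic lysines. I can interpret it only if it assembles and reaches the surface about as well as the original.

Second, I'll collect geometric means for ligase-positive cells (P), ligase-negative cells (M) and cells without the substrate (B), then compute 1 − (log P − log B)/(log M − log B). Zero means no downregulation, and one means staining has fallen to background. Wild type and a resistant tail truncation will be my benchmarks.

Third comes the decision that shapes the paper. Preserved susceptibility makes the replaced side chains dispensable and interference the likely explanation for the panel. Lost susceptibility argues for a requirement, more strongly if another ligase still acts. Polyleucine can cover positions that were already valine.

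Fourth, I'll mutate several residues beyond each membrane boundary, where a determinant could also sit.

Fifth, I'll revisit the nonpolar and weakly polar substitutions. A recognition site should tolerate almost none, with related effects three, four and seven residues away. Residue-dependent hits all around the helix suggest interference.

Sixth, if polyvaline resists, I'll restore candidates to it and watch for even modest rescue.

The evidence for interference is narrow, so I don't know how common it is and must check my own protein. Until then, I'll describe the substitutions as incompatible with downregulation. Even afterward, staining won't separate failed binding from failure to meet the ligase.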